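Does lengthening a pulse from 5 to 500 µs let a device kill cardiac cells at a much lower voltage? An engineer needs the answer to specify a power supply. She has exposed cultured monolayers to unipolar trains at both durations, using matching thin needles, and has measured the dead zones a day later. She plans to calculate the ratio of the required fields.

Cells die wherever the field exceeds a threshold E. In uniform medium the field scales with voltage V, so at the border E = V × e(r), with e simulated at 1 V for the actual geometry. Her ratio is therefore

R = [V_long × e(r_long)] / [V_short × e(r_short)].

Errors cancel only if they multiply both terms equally. However, the long pulses can blanket a thin cathode with gas, invalidating e in the numerator by an unknown amount in either direction.

Furthermore, e varies roughly as 1/r, so each term is multiplied by the true radius divided by the observed radius. A day of detachment and repopulation can reduce the observed radii, and not necessarily in equal proportion.

She should therefore redo both durations with a 1.2-mm cathode and 0.5-mm anode at 2.2-mm center spacing, adding propidium after 2–4 hours. Each r runs from the anode center, perpendicular to the line connecting the electrodes.

This has not held uniformly across labs, so she should inspect for bubbles and confirm when lesions peak after resealing. Tissue validation must precede the final specification.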